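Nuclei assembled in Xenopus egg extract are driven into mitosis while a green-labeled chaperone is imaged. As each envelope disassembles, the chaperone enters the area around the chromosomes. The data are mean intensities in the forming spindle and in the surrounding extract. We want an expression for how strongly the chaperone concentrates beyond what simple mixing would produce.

Each spindle-to-surroundings ratio arises from passive access, A, multiplied by accumulation. The chaperone gives AE, and an equilibrated tracer with equal access gives Af. Their quotient is E/f, which recovers enrichment E only when f = 1.

Matching size cannot guarantee this. In nematode embryos, dextrans of different sizes concentrate around the spindle, while polyethylene glycol (PEG) does not. Begin, therefore, with red-labeled, nonreactive PEG. Support is sparse and extract may differ, so verify that its ratio flattens near one, like free GFP's, before dividing. Otherwise, try another label or polymer.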